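When two things can push a score up, we are apt to credit only the one we meant to measure.

Take antibody coating of gut bacteria, scored by sequencing coated and uncoated fractions. The score can depend on how unequal their original read counts were, even after both are trimmed to match, possibly because error filtering has already stripped rare variants from the smaller library.

Or take super-resolution microscopy, where a scarce protein appears as faint, scattered dots. That noise probably weakens its correlation with a membrane marker, so making more protein can look like moving it. In both cases, uniform processing leaves an incidental difference in the answer.

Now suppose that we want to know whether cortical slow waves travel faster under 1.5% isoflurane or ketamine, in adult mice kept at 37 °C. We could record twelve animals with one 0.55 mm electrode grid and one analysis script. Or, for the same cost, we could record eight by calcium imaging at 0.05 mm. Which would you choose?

The shared grid is as reassuring as those equalised reads. But the anaesthetics differ in fine wave structure, as the cells differed in abundance. Isoflurane waves appear to be the more contorted, and coarse sampling probably cancels their conflicting timing gradients. A flatter gradient reads as greater speed, so isoflurane could win on shape alone.

Coarse sampling, then, makes complex waves look faster, sometimes enough to reverse a ranking. It also makes them look planar. You can look up original read counts and adjust for them, but the grid keeps no record of what it missed.

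So choose imaging, though calcium is no ground truth. Coarsen the movies progressively to 0.55 mm, redetect the waves each time, and plot both speed curves. Believe an order that survives toward finer spacing. If the curves cross, report that it depends on scale.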